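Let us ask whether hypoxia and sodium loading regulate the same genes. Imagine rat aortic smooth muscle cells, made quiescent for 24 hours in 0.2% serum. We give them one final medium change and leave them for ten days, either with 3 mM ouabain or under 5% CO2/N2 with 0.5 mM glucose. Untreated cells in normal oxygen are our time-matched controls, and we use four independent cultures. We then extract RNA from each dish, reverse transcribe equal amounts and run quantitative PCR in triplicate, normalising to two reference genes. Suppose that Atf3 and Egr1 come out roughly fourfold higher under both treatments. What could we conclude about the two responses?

Ouabain inhibits the sodium pump, and although the rat's main isoform is relatively resistant, 3 mM is enough to block it almost completely. Within hours the cells gain sodium and lose the potassium needed for protein synthesis. Without oxygen, meanwhile, cells depend on glycolysis for ATP. If we assume 2 mL of medium, 0.5 mM glucose supplies just 1 µmol, which a few hundred thousand hypoxic cells would use in roughly a day or less.

We must set those timescales against ten days without feeding. Rat smooth muscle cells can tolerate a short exposure to either treatment, but our hypoxic cultures would spend more than a week without their main fuel, and our ouabain cultures about as long with collapsed ion gradients. We should expect extensive death and detachment, with scant and partly degraded RNA. Even our controls, left in the same low-serum medium, may be stressed, though far less severely, so time matching cannot cancel the damage.

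Taking equal amounts of RNA hides the loss of cells, and our reference genes cannot correct for sampling a remnant population in which their own transcripts may have changed. Moreover, Atf3 and Egr1 respond to many kinds of injury. Two unrelated ways of killing cells could readily raise both.

We therefore could not conclude that hypoxia and sodium loading share a regulatory response, still less that hypoxia acts through sodium. The fourfold rise would tell us only that two stress transcripts were enriched relative to the references in whatever material remained.

To answer our question, we should repeat the experiment over hours, sampling perhaps at 1, 3, 6 and 24 hours, and confirm viability, RNA integrity and sodium loading. We could then compare a broader set of genes in cells still capable of regulating them.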